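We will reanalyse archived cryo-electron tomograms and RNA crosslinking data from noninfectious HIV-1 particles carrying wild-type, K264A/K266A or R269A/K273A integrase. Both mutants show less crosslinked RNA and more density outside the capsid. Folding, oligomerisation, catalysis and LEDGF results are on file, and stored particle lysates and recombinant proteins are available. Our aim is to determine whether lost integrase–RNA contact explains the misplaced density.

The C-terminal domain (CTD) residues that contact RNA also bind the host protein INI1/SMARCB1, and both double mutations impair the two interactions to a similar degree. Crosslinking reports only RNA, while the controls on file do not probe this overlap. Our interpretation will therefore depend chiefly on measuring INI1 binding alongside RNA binding.

1. We will purify His-SUMO-INI1(183–304), avoiding the poorly binding 183–265 fragment.

2. We will test GST-CTDs against this protein and biotinylated TAR in parallel Alpha assays at about 100 mM NaCl, because 500 mM weakens RNA binding while sparing INI1. Wild-type titrations will set subsaturating concentrations.

3. For each partner and replicate, we will compute (mutant − background)/(wild type − background). W235F will control for retention of both interactions and W235E for loss of both.

4. Using wild-type CTD, we will compete TAR with INI1 and INI1 with TAR, fitting four-parameter dose-response curves. We expect similar IC50 values and little effect of an unrelated stem-loop. These assay-dependent values will not be reported as affinities.

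5. We will confirm binding by pull-down with full-length integrase. This matters most for K264A/K266A, which lacks the cellular confirmation available for R269A/K273A. We will then immunoblot stored lysates for INI1, loading equal particle amounts.

A mutant will count as RNA-selective only if RNA binding falls while INI1 binding remains near wild type, judged against replicate variation and W235F. We expect neither to qualify. In that event, we will still score the tomograms, but conclude only that the shared surface matters for maturation.

Assigning the defect to RNA would require a mutant that separates the functions, or independent evidence. INI1 depletion would not resolve it, because depletion impairs particle production. We will also refrain from naming INI1 as the cause, and will note that other partners, such as SAP18, remain possible.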